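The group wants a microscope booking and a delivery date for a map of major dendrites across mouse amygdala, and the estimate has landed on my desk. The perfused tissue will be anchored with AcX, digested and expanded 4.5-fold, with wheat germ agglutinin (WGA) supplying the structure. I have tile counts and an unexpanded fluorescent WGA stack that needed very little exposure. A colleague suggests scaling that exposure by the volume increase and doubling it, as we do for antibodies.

I can account for dilution, since 4.5³ is about 91. But intensity falls to R/91, and doubling assumes that the retained fraction R is one half. I have no grounds for that. WGA is short of the lysines AcX reacts with, so even a brilliant stain could mostly leave the gel. Longer bookings won't restore missing label.

The schedule should therefore begin with different staining. I'll try biotinylated WGA at 10 µg/mL overnight on gently permeabilized tissue, wash, then give acrylamide-modified streptavidin at 20 µg/mL another night and wash again. That has to happen before gelling, so that streptavidin becomes part of the polymer. AcX, gelation, digestion and protease removal come next, followed by a night in 1 µM biotin-coupled fluorophore, washing and expansion. I must keep free biotin out.

These amounts are first guesses, and the approach has a mixed record elsewhere. I'll check it next to direct WGA and a lectin-free blank, including deep planes. Only then will I turn the expanded sample's exposure into hours.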